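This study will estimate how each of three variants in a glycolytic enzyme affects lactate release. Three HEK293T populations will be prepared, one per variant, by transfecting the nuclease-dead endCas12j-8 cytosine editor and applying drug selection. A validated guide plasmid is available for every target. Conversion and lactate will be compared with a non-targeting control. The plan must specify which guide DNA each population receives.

Combining guides would be relevant if one population needed all three edits. A ribozyme-free repeat-spacer array would then be the starting design, since it works with this editor in transfected HEK293T cells even though Cas12j array processing requires active RuvC in vitro. Ending it with HDV ribozyme would give the form known to approximate separate guides.

Here each population represents one variant, and an array would deliver all three guides to the same cells, confounding their effects. Each population will therefore receive the editor and one guide plasmid, and will be analysed separately against the control.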